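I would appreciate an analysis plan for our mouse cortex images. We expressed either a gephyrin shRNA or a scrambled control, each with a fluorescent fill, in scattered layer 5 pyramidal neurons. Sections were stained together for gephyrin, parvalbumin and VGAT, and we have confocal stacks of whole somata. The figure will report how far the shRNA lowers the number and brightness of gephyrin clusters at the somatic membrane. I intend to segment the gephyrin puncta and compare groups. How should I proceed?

Segmenting the gephyrin puncta is the right approach. It becomes misleading when those puncta stand in for all inhibitory synapses, because real synapses on cortical pyramidal somata can lack detectable gephyrin. Laboratories disagree about how often, so a synapse count would need checking against receptors or ultrastructure. Your figure reports the gephyrin clusters themselves. A contact with no detectable cluster properly contributes nothing to that count, and you need no additional stain.

1. Code the files so that the analyst cannot tell which construct each cell received.
2. Confirm that laser power, gain and voxel size match across groups, that the signal is unsaturated, and that cells lie at similar depths in the sections.
3. Reconstruct each soma from its fill and measure its surface area. Define a thin shell around the membrane, using the same thickness throughout.
4. Choose a background subtraction, intensity threshold and minimum punctum size using control tissue and a section stained without primary antibody. Apply those settings to every stack.
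5. Segment gephyrin in three dimensions within the shell. Step through the planes to exclude clusters that belong to neighbouring cells.
6. Record clusters per soma, clusters per µm², and each cluster's volume and integrated intensity. Also measure total background-subtracted signal in the shell, since dimmed clusters may fall below threshold.
7. Measure nearby unfilled pyramidal somata at the same depth as a reference for staining quality.
8. Repeat the analysis at a slightly higher and a slightly lower threshold to confirm that the conclusion is stable.
9. Average cells within each mouse and compare groups with the mouse as the unit. Express knockdown as 100 × (1 − shRNA mean/control mean), with a confidence interval.

Label the axes as gephyrin cluster density and intensity, and report the result as the reduction in somatic gephyrin clustering.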